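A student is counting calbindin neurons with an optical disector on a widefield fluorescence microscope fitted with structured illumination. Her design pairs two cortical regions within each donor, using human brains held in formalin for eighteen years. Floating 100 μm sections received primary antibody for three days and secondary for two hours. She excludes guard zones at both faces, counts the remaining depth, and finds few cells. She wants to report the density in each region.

**1. What would reporting these counts get wrong?**

It could badly underestimate both densities. After years of fixation, one incubation may label mainly the surfaces, which are exactly what her guard zones exclude. Pairing regions cannot recover unstained cells.

**2. How should she prepare the next sections?**

The decisive change is to supply fresh primary three times, for 72 hours each, at 4 °C with agitation. A routine 1:200–1:250 dilution often suffices, without retrieval or clearing. Before blocking and staining, she should expose the sections in buffered saline to ultraviolet light for 18–24 hours, so that autofluorescence conceals fewer dim cells. After the last primary and a wash, she should apply fresh secondary twice, for two hours each.

**3. When can she trust the counts?**

She can trust them once well-formed neurons are evenly labeled through the depth. The schedule has little validation at this thickness, so she should compare background-corrected depth profiles after one, two and three rounds, alongside no-primary controls. A weak center implicates penetration, whereas progressive dimming with depth implicates the optics.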